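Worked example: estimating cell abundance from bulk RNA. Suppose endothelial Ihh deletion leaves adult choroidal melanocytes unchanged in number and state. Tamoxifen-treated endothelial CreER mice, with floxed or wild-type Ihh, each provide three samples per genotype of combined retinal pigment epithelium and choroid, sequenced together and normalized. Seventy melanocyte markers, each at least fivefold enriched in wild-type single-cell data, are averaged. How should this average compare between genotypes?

If melanocytes are unchanged in number and state, they contribute the same amount of marker RNA in both genotypes. Sequencing measures their share of the total, though, so I need to ask whether anything else would move that share.

I first consider a general shift in the bulk data that would make any marker set appear to fall. Both groups carry CreER, receive tamoxifen and are sequenced together, and normalization removes differences in depth. Ihh loss could alter Hedgehog-responsive stromal cells and some immune cells, but lowering the melanocyte share by even 20% would require the total RNA to grow by about a quarter. Changes in a limited set of genes or a rare population would not do that, especially with normalization anchored on the majority of genes. Losing stromal RNA would, if anything, nudge the melanocyte share upward. I see no reason for a substantial fall, and marker sets for other cell types would readily reveal a general shift.

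I then wonder whether the markers report other cells. Fivefold enrichment is not exclusivity, and the retinal pigment epithelium shares pigment genes such as Tyrp1, Dct and Pmel. That contribution could dilute a real melanocyte change, but it would create a false one only if the epithelium's expression or recovery differed consistently by genotype. Nothing given suggests this. A few markers might also respond to Ihh loss in stromal cells, but they would have little influence across seventy genes, provided the average is on a log or relative scale so that a few abundant transcripts do not dominate.

I therefore expect the average to be about the same in both genotypes, with a ratio near one, or a log fold change near zero. A clear, coordinated fall specific to these markers would count against the supposition that melanocytes are unchanged, although it would not distinguish fewer cells from lower expression per cell.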